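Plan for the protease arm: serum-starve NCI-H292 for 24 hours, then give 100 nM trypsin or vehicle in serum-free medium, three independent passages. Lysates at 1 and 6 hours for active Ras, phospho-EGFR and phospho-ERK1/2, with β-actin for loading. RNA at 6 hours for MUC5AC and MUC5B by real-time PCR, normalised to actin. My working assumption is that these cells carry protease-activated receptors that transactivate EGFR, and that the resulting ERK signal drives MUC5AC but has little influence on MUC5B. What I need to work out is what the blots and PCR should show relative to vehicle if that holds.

Trypsin cleaves adhesion proteins as well as receptors, and serum-free medium supplies no inhibitor, so injury over six hours deserves consideration. However, 100 nM is about 2.4 µg/mL, roughly 200-fold below the 0.05% used for passaging, where EDTA also assists detachment. Calcium and magnesium in the medium support adhesion, and this dose is in the usual range for PAR2 activation. Toxicity would require appreciable rounding or cell loss to distort the results, which is unlikely here and would be visible before lysis.

Starvation and the medium change also have effects of their own. NCI-H292 cells tolerate a day without serum, which lowers basal signalling and removes antiproteases that would otherwise neutralise the stimulus. Fresh medium can briefly activate ERK, but the vehicle wells share that disturbance. Rinsing and cold lysis with inhibitors leave little opportunity for residual trypsin to digest the targets, and actin should remain an adequate reference in intact monolayers.

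If the assumption holds, trypsin should raise active Ras, phospho-EGFR and phospho-ERK1/2 above vehicle at 1 hour, with β-actin unchanged. At 6 hours these signals may persist through continued ligand shedding or decline towards baseline, and Ras and EGFR may fade before ERK. MUC5AC mRNA should be increased at 6 hours, while MUC5B stays near vehicle levels. The plan is sound for testing that pattern, and showing that the MUC5AC rise depends on the pathway would then require EGFR and MEK inhibitors to block it.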